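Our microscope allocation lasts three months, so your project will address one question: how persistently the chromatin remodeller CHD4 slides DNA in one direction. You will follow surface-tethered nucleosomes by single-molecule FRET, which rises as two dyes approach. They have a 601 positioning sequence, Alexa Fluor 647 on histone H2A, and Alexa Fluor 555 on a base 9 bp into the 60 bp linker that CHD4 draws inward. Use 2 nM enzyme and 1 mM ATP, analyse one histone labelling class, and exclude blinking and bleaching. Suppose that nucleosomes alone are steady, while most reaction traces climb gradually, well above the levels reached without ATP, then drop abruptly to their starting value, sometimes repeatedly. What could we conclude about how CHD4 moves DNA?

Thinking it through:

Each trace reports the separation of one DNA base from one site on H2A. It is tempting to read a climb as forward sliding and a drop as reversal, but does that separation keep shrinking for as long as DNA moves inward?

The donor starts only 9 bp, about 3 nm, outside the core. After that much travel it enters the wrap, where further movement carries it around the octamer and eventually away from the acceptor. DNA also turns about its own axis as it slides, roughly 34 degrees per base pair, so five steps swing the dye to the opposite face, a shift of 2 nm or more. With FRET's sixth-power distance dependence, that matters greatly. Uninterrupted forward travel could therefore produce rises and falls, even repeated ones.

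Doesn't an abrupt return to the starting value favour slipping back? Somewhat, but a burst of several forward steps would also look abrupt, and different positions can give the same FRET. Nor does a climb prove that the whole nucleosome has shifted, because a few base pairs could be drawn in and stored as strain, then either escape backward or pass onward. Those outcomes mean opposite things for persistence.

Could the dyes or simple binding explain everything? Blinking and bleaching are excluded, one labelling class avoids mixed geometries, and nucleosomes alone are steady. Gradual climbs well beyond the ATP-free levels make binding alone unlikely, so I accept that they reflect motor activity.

But is the motor acting as it would on ordinary DNA? Those controls address how the dyes emit light, and leave open whether one gets in the way. A donor that enters the wrap has to pass close contacts between DNA and histones. If it resists, strained DNA could escape backward again and again, even with an enzyme that normally keeps going.

A flexible attachment might equally let it through, so argument takes me no further. That such labels can hamper remodelling is an empirical matter, with limited and partly conflicting support, and it need not explain every reset.

I would conclude with reasonable confidence that CHD4 uses ATP to pull entry DNA inward, while leaving its natural persistence undecided. I would start with a sliding gel comparing this substrate against otherwise identical unlabelled nucleosomes, where a smaller shifted fraction would implicate labelling. I would then measure runs with an exit-side donor, which moves away from the core and so also helps distinguish continued travel from return.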